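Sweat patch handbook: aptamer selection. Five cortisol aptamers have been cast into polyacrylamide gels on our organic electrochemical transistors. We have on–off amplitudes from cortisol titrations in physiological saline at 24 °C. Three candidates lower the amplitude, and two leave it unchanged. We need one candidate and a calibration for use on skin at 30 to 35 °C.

These signals evidently arise when binding refolds DNA and changes its capacitance, even with neutral cortisol. Temperature alters the starting fold, so signals can vanish or reverse while binding persists.

1. Retest all five at 21, 25, 30 and 35 °C, since flat responders may work elsewhere.
2. Subtract each temperature's stable blank, keeping the sign to expose reversals.
3. Compare triplicate gels with nonspecific DNA controls to exclude drift.
4. Choose a strong response with one sign throughout 30 to 35 °C, and calibrate there. Evidence is limited, so measure each aptamer's pattern.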